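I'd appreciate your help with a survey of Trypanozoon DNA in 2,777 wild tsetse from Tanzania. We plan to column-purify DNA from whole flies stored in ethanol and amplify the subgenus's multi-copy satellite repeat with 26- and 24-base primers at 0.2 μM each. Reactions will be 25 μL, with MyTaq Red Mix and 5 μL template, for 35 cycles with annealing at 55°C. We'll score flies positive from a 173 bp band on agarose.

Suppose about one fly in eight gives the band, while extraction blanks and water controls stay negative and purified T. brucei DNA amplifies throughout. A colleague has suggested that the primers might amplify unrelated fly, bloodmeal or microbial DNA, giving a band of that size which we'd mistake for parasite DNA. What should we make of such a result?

For your colleague's explanation to work, unrelated DNA would need two sites resembling these long primers, facing each other and spaced to give almost exactly 173 bp. Annealing at 55°C can allow some mispriming, but that usually produces smears or bands of assorted sizes. A recurring product of just the right length would be a considerable coincidence, and primer dimers would run well below it.

Your blanks contain no fly material, so they don't test this, but the negative flies help. They carry essentially the same tsetse genome and obligate symbiont, and many will have fed on the same hosts, yet seven in eight give no band. Meanwhile, the intended target occurs in thousands of copies per parasite, so even traces should amplify readily.

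Off-target amplification is therefore an unlikely explanation, and I would keep your scoring as planned. Report that about 12.5% of flies, roughly 350, were positive for Trypanozoon DNA. That is the rate of DNA detection, which can be much higher than the rate of transmissible infection.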